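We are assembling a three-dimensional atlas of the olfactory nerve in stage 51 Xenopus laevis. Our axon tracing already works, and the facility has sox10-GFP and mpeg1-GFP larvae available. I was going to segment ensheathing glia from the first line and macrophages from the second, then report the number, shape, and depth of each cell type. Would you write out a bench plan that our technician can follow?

The most important change is to segment the glia from a vimentin stain. Although Sox10 marks developing ensheathing cells in other vertebrates, your reporter is likely to show only a few round cells, mostly near the nerve surface, even after anti-GFP enhancement. An atlas based on it would get glial number, shape, and depth wrong.

1. Pilot vimentin and GFP staining together. The sparse reporter pattern is unquantified and rests on a single line, and experience elsewhere is mixed, so get your own counts.
2. Fill the axons by nasal electroporation of fluorescent dextran about three days before fixation.
3. Fix for one hour and prepare horizontal slices 300 µm thick.
4. Apply vimentin antibody at 1:250 for two nights at 4°C. Follow with a secondary in a free channel and a nuclear dye. Stain additional nerves for fibronectin.
5. Image the entire thickness of the nerve. Generate anterior, middle, and posterior cross-sections, and verify that vimentin-positive processes enclose the labeled axons.
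6. Count fusiform, bipolar, vimentin-positive cells by their nuclei, expecting about 300 per nerve across all depths. Exclude the bulb, where radial glia stain. Enter the cells as putative ensheathing glia, since vimentin may also label fibroblasts.
7. Assign the neighbors using marker, shape, depth, and abundance together. Expect a few dozen flat, fibronectin-positive putative fibroblasts encasing the whole nerve, so do not assume that an outer sleeve is glial. Expect a handful of rounded mpeg1-GFP macrophages on the surface.
8. Keep "sox10-GFP-positive cells" as a separate category, documented with an overview, close-ups, and cross-sections. They resemble the macrophages in shape and position, but their identity is unknown.
9. Electroporate single cells with dextran for complete outlines, because vimentin shows only the cytoskeleton. Look for deeper bipolar cells and shorter, superficial sheet-like cells, and mark the latter as unidentified.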